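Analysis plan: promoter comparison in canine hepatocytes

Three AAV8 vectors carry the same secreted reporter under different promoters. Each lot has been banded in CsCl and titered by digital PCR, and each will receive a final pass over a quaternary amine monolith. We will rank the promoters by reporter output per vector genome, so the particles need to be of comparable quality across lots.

Run every lot with 10 mM MgCl₂ in both gradient buffers, and exclude the peak that follows the main full peak. It contains genome-bearing capsids with exposed VP1 N-termini, which density banding retains and whose share could differ between lots. Tighter cuts in magnesium-free buffer are no substitute, because the two populations then largely merge. Whether 2 mM separates them in AAV8 is unknown. These capsids appear less potent, although support is limited, so assay the excluded fractions beside the pools at equal genome doses. Any effect on promoter estimates should be small.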